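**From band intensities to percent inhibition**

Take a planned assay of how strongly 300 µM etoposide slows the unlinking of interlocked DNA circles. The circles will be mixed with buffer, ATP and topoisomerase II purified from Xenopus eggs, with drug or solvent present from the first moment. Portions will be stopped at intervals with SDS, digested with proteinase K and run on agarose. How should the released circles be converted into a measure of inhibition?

Interlocked networks stay in the well, while freed circles enter the gel. The released fraction is therefore f = free-circle signal / total lane signal, after background subtraction. Over the early, roughly linear part of the reaction, the slope of f against time gives a rate, v. It follows that percent inhibition = 100 × (1 − v with drug / v with solvent).

This ratio describes one process only if the drug isn't also altering how the test system forms. That condition fails in Xenopus egg extract given sperm and 300 µM etoposide together. Nuclei there are stunted, and chromatin holds less Cdc7 kinase even with the damage checkpoint blocked. The outcome varies by lab, so such experiments call for comparing 0- and 30-minute additions with and without checkpoint inhibition.

Here the enzyme is purified, and the tube has no nuclei, Cdc7 or checkpoint. The ratio reflects the drug's action on the topoisomerase reaction, and a delay would merely let circles escape before inhibition began. Include etoposide from the outset and use the formula as written.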